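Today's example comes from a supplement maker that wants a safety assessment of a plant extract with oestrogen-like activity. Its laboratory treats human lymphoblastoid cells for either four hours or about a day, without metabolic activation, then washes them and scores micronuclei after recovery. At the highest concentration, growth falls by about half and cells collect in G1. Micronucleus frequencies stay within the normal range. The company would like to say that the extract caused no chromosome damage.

Before agreeing, I would ask for cultures that spend 48 hours in the extract. Look at those cells sitting in G1. They cannot make micronuclei until they divide, and they may not divide until the extract is gone. That is one possible reason why oestradiol itself can escape detection after a day's treatment, even at toxic concentrations and with recovery afterwards.

Here is what the laboratory should do. It should run exposures of 4, 23 and 48 hours together, each with controls harvested at the same time. Every exposure ends with a wash and 23 hours in cytochalasin B, at 4.5 µg/mL if the line is TK6. Each also needs its own range finding, aiming for half the control doublings in cultures without cytochalasin B, because longer treatment can lower the usable concentration more than tenfold.

Only three valid negatives support the company's statement, and only without metabolic activation. Remember that we are borrowing a precaution from limited oestradiol evidence. Two days exceeds the standard 1.5–2 cell cycles, so a regulatory submission must explain the choice.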